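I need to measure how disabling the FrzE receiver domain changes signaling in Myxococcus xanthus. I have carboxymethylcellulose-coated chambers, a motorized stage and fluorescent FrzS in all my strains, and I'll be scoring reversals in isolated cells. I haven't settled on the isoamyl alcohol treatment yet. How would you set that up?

You'll be stimulating a pathway with its inhibitor removed, and judging it by how often it toggles. That combination can stop the toggling altogether, probably by overloading the pathway with signal. The receiver domain is your inhibitor, so an alcohol dose picked for plentiful wild-type reversals would make the mutant look unable to signal.

Expect its phenotype to invert, with more reversals than wild type below roughly 0.075% and almost none above. Give mutant, wild type and a kinase null the same series from zero through 0.15%, with extra points around 0.075%, since your crossover may differ. Image every 15 seconds for at least 10 minutes per cell, accepting only reversals in which FrzS changes poles.

At doses where the mutant stops reversing, test it again with the amplifier FrzZ deleted. Recovery to a moderate rate is your evidence that it had too much signal, because weakening an already feeble pathway should rescue nothing.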